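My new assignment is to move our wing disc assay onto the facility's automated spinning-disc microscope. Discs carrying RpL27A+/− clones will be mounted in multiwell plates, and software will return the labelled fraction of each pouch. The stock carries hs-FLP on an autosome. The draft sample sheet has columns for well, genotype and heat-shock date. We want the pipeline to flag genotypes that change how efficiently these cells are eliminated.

Each coverage value arises from clone induction followed by growth and death, all within one larva. That larva's sex matters, because Minute cells end up covering substantially less of the pouch in males, with no detectable difference in border apoptosis. Automated imaging will faithfully record that gap, and a male-rich well could be flagged as enhanced elimination. Our autosomal FLP offers no protection, since the difference persists with it.

The sample sheet therefore needs a sex column, filled in before the discs leave the animals. Here is my plan.

1. I will sex larvae before dissection and put only one sex in each well. Routine runs can use females throughout.

2. I will include same-sex controls in every heat-shock batch, because coverage shifts between inductions.

3. I will have the software divide loser area by pouch area and compare genotypes only within sex and batch. Otherwise, a well's mean is pM + (1 − p)F, where p is its male fraction and M and F are the male and female means, and it moves whenever p does.

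4. I will add an apoptosis channel and acquire the full tissue depth, since dying cells tend to sit basally. The software should report the apoptotic fraction of losers within 8 µm of winners and, separately, in clone centres.

5. I will interpret flags using both outputs. Reduced coverage with unchanged border death suggests a growth difference, while reduced death may occur without increased coverage.

6. I will measure our own sex gap using males and females from one vial, because the evidence comes from a single laboratory. If induction looks unequal, I will run neutral clones, which should show no gap.

The mechanism is unknown, so I will describe any such gap as lower male coverage without claiming that males compete more strongly.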